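A neuroscientist would naturally assume that activated neurons will stain for the marker c-fos. But in mouse hunger neurons, an engineered Gs-coupled receptor can trigger signalling and prolonged feeding with no detectable rise in that marker. The reason is unknown.

A microbiologist might equally assume that gut bacteria will appear in droppings. Yet a strain can remain in a mouse's intestine through weeks of negative cultures, again without established explanation. In each case, detection takes one more step than the thing being sought.

Exercise.

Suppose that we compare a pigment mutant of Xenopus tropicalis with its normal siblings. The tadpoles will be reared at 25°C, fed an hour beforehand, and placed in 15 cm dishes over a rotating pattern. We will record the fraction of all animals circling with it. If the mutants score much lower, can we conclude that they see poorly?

Solution. A sense is being measured through an optional movement. Whenever subjects can omit the reporting step, the count of responders understates the count of capable subjects. Here vision matches the signalling or the resident strain, while swimming matches c-fos or shedding. In the related X. laevis, experience suggests that satiated tadpoles often rest. If meals quieten our mutants more than their siblings, we would diagnose a visual defect that needn't exist.

For X. laevis, the recommendation is about 24 hours in clean, food-free medium before pattern testing, although avoidance training calls for feeding. In this species, satiety is only a suspicion, and warmer animals may get hungry sooner. Pilot both genotypes fed, briefly fasted and fasted for 24 hours, recording health, the fraction swimming and the fraction of swimmers following. If fasting safely gets most of them moving, apply the same fast to both before comparing vision.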